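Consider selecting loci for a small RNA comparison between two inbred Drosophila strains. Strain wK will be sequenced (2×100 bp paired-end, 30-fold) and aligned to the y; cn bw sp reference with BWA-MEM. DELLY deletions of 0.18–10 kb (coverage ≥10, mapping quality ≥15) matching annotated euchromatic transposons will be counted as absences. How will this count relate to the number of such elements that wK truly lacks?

A fragment of wK DNA carries the same sequence through extraction, shearing and sequencing, so the question is where its two reads end up. If it spans a site where wK lacks a reference transposon, both ends come from flanking DNA. In euchromatin those flanks are usually unique, so the reads align confidently but too far apart, and a read crossing the junction is split. At 30-fold coverage, a homozygous empty site should yield very roughly ten to thirty informative fragments.

A fragment from inside a transposon has a different fate, since it may align equally well to many copies. This might seem to threaten false absences, but such reads generally receive mapping quality near zero and are filtered out. DELLY also requires discordant pairs or split reads, so missing internal coverage is not enough. A false call would need several confidently misplaced fragments that agree on breakpoints matching an annotated element. That can happen in duplicated or nested regions, but should affect few euchromatic calls.

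Some fragments from true empty sites will go uncounted. Their flanks may be repetitive, local coverage may fall below the threshold, or the element may lie outside the size window. The shortest deletions are also harder to distinguish from ordinary variation in fragment length. These losses should be moderate, because most full-length Drosophila transposons are under 10 kb and inbreeding makes most sites homozygous.

The count should therefore be a reasonably close, somewhat conservative estimate of the reference euchromatic elements that wK lacks, with missed absences outnumbering false ones. Hundreds of real absences would be unsurprising, since most young insertions are rare among strains. The calls are suitable for choosing loci for the small RNA comparison, although an uncalled element is not thereby proven present, and insertions unique to wK are not counted.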